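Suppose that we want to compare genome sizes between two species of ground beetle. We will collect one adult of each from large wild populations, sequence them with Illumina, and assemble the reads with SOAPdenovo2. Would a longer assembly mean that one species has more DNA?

Wild, outbred beetles are probably heterozygous, as is the nematode *Halicephalobus mephisto*, whose shattered short-read assemblies misstate its size. The effect isn't established in beetles, but it suggests a first check.

An assembler omits some sequence and emits some in excess. For true length G, missing sequence M and excess E, the total is L = G − M + E. A large E therefore conceals M.

In the shattered nematode drafts, L at a 200 bp cutoff is about 1.5G. Most excess occupies pieces under 1 kb, and L at that cutoff falls below G. Thus the fractional drop, 1 − L(1 kb)/L(200 bp), exceeds roughly a third. Calculate this drop for each beetle under several settings.

Heterozygosity belongs to the animal, so two routes to it should roughly agree. Divide mapped SNPs per base, from BWA-MEM and BCFtools, by GenomeScope's raw-read estimate. Shattered nematode drafts give ratios far below one.

Finally, filtering only removes sequence, so it can never reduce M. If either beetle shows a large drop and a low ratio, reassemble with different settings or software before comparing sizes.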